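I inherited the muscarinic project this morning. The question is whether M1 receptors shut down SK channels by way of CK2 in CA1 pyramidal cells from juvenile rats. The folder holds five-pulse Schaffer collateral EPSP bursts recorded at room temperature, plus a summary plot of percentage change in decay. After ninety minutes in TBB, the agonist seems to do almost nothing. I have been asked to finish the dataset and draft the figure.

My first question is what those percentages are relative to. TBB alone can stretch decay by over a third within about twenty minutes, and it still slows decay in apamin. After ninety minutes, these EPSPs might have had little room to lengthen, even if the agonist removed half their SK current. The plot would hide that.

Not every lab sees the same thing, so I'll pull the raw time constants and try 30-minute TBB wash-ins, alone and after apamin. Slowing in apamin would make our block inconclusive.

What the figure really needs is the current itself. I'll use gramicidin perforated patches with 1 μM TTX and 10 μM XE-991, holding at −50 mV and evoking tails with 100 ms pulses to +10 mV. After baseline and agonist, I'll add 100 nM apamin, giving F = (I_agonist − I_apamin)/(I_baseline − I_apamin).

I'll compare vehicle against TBB, TMCB and the PKC blocker Go6976, with confidence intervals. A required kinase's inhibitor should bring F near 1. If only Go6976 does, I'll favor PKC, leaving partial or spine-restricted CK2 effects open.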